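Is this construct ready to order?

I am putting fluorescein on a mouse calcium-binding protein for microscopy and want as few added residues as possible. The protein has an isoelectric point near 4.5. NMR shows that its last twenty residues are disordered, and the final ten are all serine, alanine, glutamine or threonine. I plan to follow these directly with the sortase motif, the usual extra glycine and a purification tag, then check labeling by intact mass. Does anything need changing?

How readily a flexible tail ligates depends partly on the five or so residues immediately preceding the motif. When those form a cluster of aspartates and glutamates, the reaction can be slow and incomplete, and inserting a glycine is worthwhile. Your final ten residues include neither amino acid. The low isoelectric point describes the whole protein and does not make this junction acidic. Twenty disordered residues should also keep the motif clear of the folded domain.

Order the construct as drawn, without a spacer.

Once you have protein, do the ordinary small test at room temperature with the fluorescein peptide at the concentration you intend to use. Collect a spectrum every half hour over four hours, since rates vary with the protein and the peptide excess. The labeled fraction is the deconvoluted product area over the total for product, starting protein and any hydrolysis product, with each species' solvent adducts included. Use the time at which that fraction stops rising for your main batch, then check that it binds calcium as the unmodified protein does.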